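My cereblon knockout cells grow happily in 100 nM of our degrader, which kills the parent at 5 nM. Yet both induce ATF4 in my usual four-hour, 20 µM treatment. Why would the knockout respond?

Most likely, 20 µM is causing stress that has nothing to do with cereblon. That is 4,000 times the concentration that kills the parent, and ATF4 rises with many insults, including mitochondrial and ER stress. Growth at 100 nM shows that the potent killing needs cereblon, but says little about what happens at 200 times that dose.

I'd first treat both lines for four hours with vehicle, 1, 10 and 100 nM, and 1 and 20 µM, keeping DMSO constant at 0.2% or less. Blot for ATF4, your target and GSPT1, with thapsigargin at about 300 nM as a positive control. That should separate these possibilities:

1. The compound has off-target activity at high doses. ATF4 would appear in both lines only in the micromolar range, with the target intact in the knockout. Any response at nanomolar doses should be confined to the parent. Use the lowest dose that fully degrades the target, probably 10 to 100 nM.

2. The compound inhibits its target without degrading it. This applies mainly to a bifunctional degrader, whose warhead still binds without cereblon. Test the free warhead and an analog that cannot bind cereblon. If a structurally unrelated inhibitor of the same target also induces ATF4, target inhibition is the likely explanation.

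3. The treatment itself is stressful. If vehicle also raises ATF4 above untreated cells, reduce the DMSO and use subconfluent cells fed the day before. Check the 20 µM wells for precipitate too.

Residual cereblon is unlikely given the resistance, and I'd pursue it only if the knockout still degrades the target.

If the parent induces ATF4 at low doses, look closely at GSPT1, because it is a common unintended cereblon substrate and its loss activates this pathway. If ATF4 appears only at 20 µM, check low doses at 8 and 24 hours before concluding that it is unrelated to the killing. The knockout itself sounds fine to keep using.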